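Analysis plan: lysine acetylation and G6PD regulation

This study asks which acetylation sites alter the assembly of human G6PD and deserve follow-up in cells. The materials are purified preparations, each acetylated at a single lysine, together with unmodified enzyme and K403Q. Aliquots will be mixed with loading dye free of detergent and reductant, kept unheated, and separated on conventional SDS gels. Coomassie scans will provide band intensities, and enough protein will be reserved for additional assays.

The primary outcome will be the fraction of protein in the slowest dimer band, with an increase read as a likely defect. Total dimer is unsuitable as a measure of function because active enzyme dissociates to around 70% monomer on these gels. Impaired structural NADP+ binding produces a dysfunctional dimer that resists dissociation, so an inhibitory modification could appear to improve assembly.

1. All preparations will be incubated at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C. Each gel will carry unmodified enzyme to set our Coomassie baseline and K403Q as the defective control.
2. Electrophoresis will continue until the region near 116 kDa is resolved. The top, middle and bottom dimers and the monomer will each receive their own box.
3. Each background-subtracted intensity will be divided by the sum of the four in that lane.
4. Fractions from at least three independent runs will be analyzed by one-way ANOVA, followed by Dunnett's test against unmodified enzyme.
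5. Sites that increase top dimer and decrease monomer will be flagged, however far they lie from the NADP+ site. Larger increases will receive provisional priority, as evidence for a graded relationship is limited.
6. Preparations with a normal pattern will remain tied until specific activity and thermostability distinguish them.
7. Flagged preparations will undergo fully denaturing SDS-PAGE, which should abolish the mobility difference, followed by activity assays and size-exclusion chromatography to look for tetramer loss.

Results from other laboratories are inconsistent, and actual acetylation may not behave like a mimic. We will therefore rely on this interpretation only if our controls differ as expected and the confirmatory assays agree. Gel fractions will not be reported as solution populations, and any structural distortion will be described as inferred.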